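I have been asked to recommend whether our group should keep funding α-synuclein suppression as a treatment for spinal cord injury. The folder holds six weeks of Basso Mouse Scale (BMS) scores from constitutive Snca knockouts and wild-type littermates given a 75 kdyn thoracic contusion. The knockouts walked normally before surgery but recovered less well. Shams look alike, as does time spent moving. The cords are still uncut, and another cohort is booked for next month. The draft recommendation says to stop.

I can't endorse stopping on these curves. Injury probably makes stepping more dependent on descending dopamine, exposing a weakness these knockouts normally compensate for. They can trail by about two BMS points while retaining more axons. Neither shams nor movement time would catch that.

My instinct is to keep dopaminergic drugs away from a locomotor study, but a direct agonist bypasses release and tests whether surviving circuits lack drive. In next month's cohort, on days 7 and 14, I'll score both genotypes, give the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) or randomized vehicle, and have the same blinded raters rescore at 15 minutes. I'll test post-minus-pre changes for a genotype-by-treatment interaction and record 10 minutes of movement with and without drug. The recovery curve gets only drug-free scores.

A temporary, knockout-only gain without extra activity would suggest weak drive. Evidence for this test is thin, and no response would leave the cause open.

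Meanwhile, I'll request axon and neuron counts out to about 600 µm from the epicentre, split by sex. My recommendation is to defer, since therapeutic value needs testing with temporary suppression after injury.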